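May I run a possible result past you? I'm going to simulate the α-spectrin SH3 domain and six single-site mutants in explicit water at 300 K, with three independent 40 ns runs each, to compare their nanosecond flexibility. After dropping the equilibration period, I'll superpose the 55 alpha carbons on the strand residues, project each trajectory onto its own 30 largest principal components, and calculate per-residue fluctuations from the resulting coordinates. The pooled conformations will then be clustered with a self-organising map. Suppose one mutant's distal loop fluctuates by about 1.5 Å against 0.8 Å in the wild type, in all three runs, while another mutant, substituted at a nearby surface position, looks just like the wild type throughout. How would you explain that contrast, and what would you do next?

I'll follow the loop's motion through to the final number. Superposition removes overall rotation and translation, and could transfer core movement into the loop. But the strands are a stable reference in this fold, and a fitting error is unlikely to add so much motion to one loop in all three runs.

Next, projection keeps 30 of 159 internal dimensions, with a different basis for each trajectory. Could it discard the wild type's motion while keeping the mutant's? The mean-square fluctuations are 0.64 and 2.25 Å², so equal underlying motion would require losing over 70% of the wild type's loop variance. The leading components preferentially retain large loop movements and leave mostly small jitter, so that is implausible. Once reconstructed as Cartesian coordinates, the trajectories are comparable, and the later clustering cannot alter their fluctuations.

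Finally, a fluctuation value merges rapid motion with occasional switching between conformations. A single chance flip could inflate one run, but agreement across three makes that a poor explanation. Slower motions remain unsampled, which is acceptable for a nanosecond comparison.

I therefore read this as a real, site-specific increase in simulated loop flexibility. The distal loop is a tight hairpin turn, sensitive to backbone preferences and local hydrogen bonds. The first substitution probably removes a restraining contact or makes another turn conformation accessible, as introducing glycine could. The nearby surface side chain probably points into solvent and contributes little to holding the turn, so replacing it changes little.

Next I would compare loop backbone dihedrals, hydrogen-bond occupancies and side-chain contacts across the three proteins, and use the map clusters and their time courses to distinguish one broadened basin from hopping between states. I would then simulate a substitution that restores the suspected restraint. Backbone nitrogen-15 relaxation would test the prediction of lower loop order parameters in the flexible mutant alone.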